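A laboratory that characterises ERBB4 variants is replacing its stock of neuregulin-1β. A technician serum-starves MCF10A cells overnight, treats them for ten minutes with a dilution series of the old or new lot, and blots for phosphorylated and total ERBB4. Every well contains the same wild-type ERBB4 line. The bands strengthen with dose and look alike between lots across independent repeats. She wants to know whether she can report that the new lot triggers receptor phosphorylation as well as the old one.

Compare the lots at matched doses on the rising part of the response curve, using the existing blots. The calculation follows from how the bands arise.

1. A lane contains some amount of receptor, R, of which a fraction, f, is phosphorylated. Within the detector's linear range, the background-subtracted phospho signal is P = a × R × f, where a reflects the antibody and exposure.

2. The total receptor signal is T = b × R, with its own detection factor, b. Calculate Q = P/T = (a/b) × f, which removes the amount of receptor loaded.

3. Some phosphorylation may precede stimulation. Overnight starvation keeps this low, and a shared cell line makes it the same for both lots. If untreated lanes are available, subtract their Q to isolate the induced response.

4. At each dose, divide the new lot's Q by the old lot's Q from the same membrane. The detection factors cancel, so equal responses give a value of one.

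5. Near saturation, f barely changes with dose, and unequal lots can look equal. Base the decision on submaximal doses, checking that the ratios across repeats fall within the laboratory's acceptance range.

6. Decide what a match means. When the question is whether an ERBB4 variant is activating, a match to wild type after a brief pulse is inconclusive, because the difference may emerge only during sustained deprivation. In MCF10A cells, that question calls for eight days without EGF in serum-containing medium, with and without neuregulin. Here every well carries the same wild-type receptor, so there is no variant effect to uncover. The immediate response to ligand is exactly the property being tested.

If the ratios pass, she should report that the lots give comparable ERBB4 phosphorylation at ten minutes. No longer culture is needed for that conclusion.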